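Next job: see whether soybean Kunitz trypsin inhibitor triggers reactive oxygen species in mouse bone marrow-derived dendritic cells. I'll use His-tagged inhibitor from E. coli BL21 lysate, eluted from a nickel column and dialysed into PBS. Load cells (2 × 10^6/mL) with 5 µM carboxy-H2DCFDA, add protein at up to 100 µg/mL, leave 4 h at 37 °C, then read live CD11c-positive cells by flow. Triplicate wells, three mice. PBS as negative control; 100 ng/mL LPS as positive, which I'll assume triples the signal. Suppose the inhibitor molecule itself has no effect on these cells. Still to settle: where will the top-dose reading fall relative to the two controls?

Lysing BL21 releases large amounts of LPS, which sticks to proteins and resin and comes through an ordinary nickel purification. It forms aggregates far too large to leave a dialysis bag. Nothing in this preparation is designed to remove it, and these dendritic cells respond through TLR4 at around 1 ng/mL or less.

Is the carryover enough to matter? A rough range for such a preparation is 1,000–100,000 endotoxin units per mg. At 100 µg/mL protein and about 10 units per ng, that puts 10–1,000 ng/mL LPS in the well. Even the low end is strongly stimulating, and the range spans the positive control.

So expect the top dose to read well above PBS and probably close to the LPS control, roughly two to three times baseline, with the inhibitor itself doing nothing. The contaminant dilutes with the protein, so there may be a convincing dose response, repeated in all three mice.

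Before running, remove endotoxin by Triton X-114 phase separation or a removal resin, clear any residual detergent, and measure what remains with an LAL or recombinant factor C assay. Aim for less than about 0.1 unit/mL in the well. Include an unrelated His-tagged protein prepared the same way, and test with TLR4-deficient cells or a TLR4 inhibitor. Credit the soybean protein only with a signal that survives the cleanup and exceeds that control protein.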